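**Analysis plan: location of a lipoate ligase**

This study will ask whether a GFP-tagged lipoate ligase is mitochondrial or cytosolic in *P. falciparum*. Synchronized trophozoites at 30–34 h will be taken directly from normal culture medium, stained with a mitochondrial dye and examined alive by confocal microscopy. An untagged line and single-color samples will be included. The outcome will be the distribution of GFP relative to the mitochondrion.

The usual analysis assigns a protein to wherever its signal is found, which can mislead when cytosol must first be washed out. In KAE609/saponin assays, cytosolic enzyme can linger at 100 nM despite aldolase loss, so those assays need a comparison with 1 µM.

Our parasites will be intact, and nothing depends on releasing their cytosol. No dose series is needed. We will correct for background and bleed-through, compare mitochondrial GFP intensity with that of the surrounding cytoplasm, and assign the location directly from the images.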